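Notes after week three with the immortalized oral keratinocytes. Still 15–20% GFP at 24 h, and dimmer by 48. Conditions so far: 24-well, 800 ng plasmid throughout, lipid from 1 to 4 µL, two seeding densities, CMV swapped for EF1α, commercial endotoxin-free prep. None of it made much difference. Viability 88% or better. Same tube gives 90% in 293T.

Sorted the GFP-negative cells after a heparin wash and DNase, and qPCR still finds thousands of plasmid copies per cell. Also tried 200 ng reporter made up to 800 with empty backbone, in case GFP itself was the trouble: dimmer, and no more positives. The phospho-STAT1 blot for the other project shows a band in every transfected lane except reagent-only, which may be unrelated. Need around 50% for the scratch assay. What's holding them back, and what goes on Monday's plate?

My best bet is too much plasmid provoking innate DNA sensing, probably through cGAS-STING. The negative cells contain plasmid, and phospho-STAT1 appears only with DNA, suggesting an interferon response that suppresses expression. 293Ts largely lack this pathway. In cells that react this way, much less DNA can give more positives, though that needs confirming in yours. Every condition contained 800 ng, including the backbone dilution, so you haven't tested DNA dose.

The runner-up is plasmid stuck in endosomes or outside the nucleus, which qPCR would still count. Actively dividing cells in low-calcium medium should help nuclear entry.

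On Monday, transfect at 60% confluence with 0, 50, 100, 250, 500 and 800 ng EF1α reporter. Hold lipid at 2.5 µL so only DNA changes, and skip filler, which is foreign DNA too. At 100 and 800 ng, also test 1 µM ruxolitinib (JAK), 1 µM H-151 (STING) or 1 µM BX795 (TBK1), with DMSO elsewhere, filling 24 wells in duplicate. Inhibitors go on an hour beforehand and back in after a five-hour medium change. Use parallel plates for phospho-STAT1 at 8 hours and flow at both 24 and 48. Take the lowest dose that maximises positives with adequate brightness and viability.

If GFP rises as the band fades, especially with inhibitors, sensing is the likely barrier. If the band goes but GFP stays low, switch to N1-methylpseudouridine mRNA, which needs no nuclear entry, or a selected lentiviral pool for lasting expression.

Both interferon and these inhibitors can alter migration, so the scratch assay needs identically treated empty-vector controls. Start lentivirus if lowering DNA alone falls short of 50%.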